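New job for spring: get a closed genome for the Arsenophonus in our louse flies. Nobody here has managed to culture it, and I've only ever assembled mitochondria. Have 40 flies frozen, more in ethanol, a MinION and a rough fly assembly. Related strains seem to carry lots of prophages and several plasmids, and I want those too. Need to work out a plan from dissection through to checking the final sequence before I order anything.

I'd sequence symbiont-rich tissue from as few flies as possible, prioritising read length to span the prophages.

1. Practise dissection on ethanol specimens, then take the gut bacteriome region from about five frozen flies, avoiding the blood meal.

2. Extract individually with gentle proteinase K lysis and a high molecular weight kit. Measure the symbiont fraction by qPCR, and pool only if necessary, since mixed strains break assemblies.

3. Make a ligation library from ideally 1 µg, aiming for a read N50 above 20 kb and 60 to 100× coverage. At 5% symbiont DNA, 5 Gb gives about 70× for a 3.5 Mb genome. Reserve DNA without size selection for a rapid library, which recovers small plasmids better, and for Illumina.

4. Basecall with Dorado's super-accuracy model and run Flye with --nano-hq and --meta. Don't filter against your fly assembly, which may contain Arsenophonus.

5. Identify symbiont contigs by taxonomy, depth and graph connections, reassemble their reads with Autocycler, and polish with Medaka and Polypolish.

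6. Check circularity, CheckM2 completeness and reads spanning each repeat, especially where plasmids and chromosome share phage sequence.

Order two R10.4.1 flow cells, both library kits, the ligation companion reagents and a wash kit. If pilot extractions yield only nanograms, outsource amplified PacBio HiFi instead, accepting that long repeats may stay unresolved.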